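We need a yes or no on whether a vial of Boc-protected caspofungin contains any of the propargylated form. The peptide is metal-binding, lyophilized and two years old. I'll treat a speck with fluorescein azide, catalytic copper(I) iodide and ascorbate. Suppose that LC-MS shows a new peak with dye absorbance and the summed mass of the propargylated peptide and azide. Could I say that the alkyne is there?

Your substrate binds metals and outnumbers its catalyst, which can bring a reaction to a halt. With protected caspofungin, ligand-free clicking sometimes gives nothing, probably because the peptide holds on to copper. Labs report mixed outcomes, so preparative work calls for bipyridine and a conversion check.

Losing catalyst can only reduce the amount of product, though. It can't create a dye-bearing peptide of the right mass. You are supposing that the product appears, and asking only whether any alkyne was present, so even severe trapping wouldn't change the answer.

Yes, you could say so. If that peak appears, even without added ligand, confirm the mass from the singly and doubly charged ions and record that the vial contains the alkyne; a blank would not count as a no, and would call for a repeat with bipyridine.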